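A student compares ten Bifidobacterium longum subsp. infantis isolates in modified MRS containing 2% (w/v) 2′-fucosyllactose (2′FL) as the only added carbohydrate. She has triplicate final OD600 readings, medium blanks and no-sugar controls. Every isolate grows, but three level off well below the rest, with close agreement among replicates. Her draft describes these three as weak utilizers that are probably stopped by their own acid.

**1. Do the readings justify the word "weak"?**

They do not. Final biomass can decline as 2′FL rises, and 2% can understate a strain's best yield by nearly half. Close replicates cannot reveal this. Evidence for the decline is narrow, so she must check her own isolates.

**2. What should she run before grading them?**

She should grow them and a known utilizer on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% 2′FL, with constant inoculum and medium strength, plus lactose and no-sugar controls. Biological triplicates need about 72 hours of readings, since growth can resume after a pause. She should plot blank-corrected final OD against concentration, confirm each peak independently, and calculate the shortfall as 1 − (OD at 2% / peak OD). Her report should give both ODs, their concentrations and any changed grade.

**3. How would this test her acid explanation?**

A simple acid ceiling predicts a flat yield as sugar increases, so it cannot account for a fall. If yield falls, she should measure starting and final pH and residual sugar, titrate lactose, and try another 2′FL source.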